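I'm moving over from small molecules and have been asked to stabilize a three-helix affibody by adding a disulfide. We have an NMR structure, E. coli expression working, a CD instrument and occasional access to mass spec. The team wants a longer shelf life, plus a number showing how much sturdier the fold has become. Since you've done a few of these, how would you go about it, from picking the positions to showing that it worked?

I'd make three or four disulfide variants and measure fold stability and shelf life separately. Affibodies often refold well, so storage losses may come from deamidation, clipping or aggregation, which a disulfide won't necessarily fix. Get a mass spectrum and size exclusion trace of aged parent first.

1. Pick positions by running several models from the NMR ensemble through Disulfide by Design. Look for recurring pairs with beta carbons about 3.5 to 4.5 Å apart. Favor pairs distant in sequence, since closing a larger loop restricts the unfolded chain more. Spare the core and the binding face on helices 1 and 2, and remove any existing conjugation cysteine.

2. Express and purify as usual, then air oxidize overnight at about 0.1 mg/mL and pH 8, without reductant. As in macrocyclization, dilution suppresses dimers. If oxidation stalls, add 1 mM each of reduced and oxidized glutathione, or try SHuffle cells. Isolate the monomer by size exclusion.

3. Confirm the bond with Ellman's assay for free thiols and a nonreducing gel for dimers. Batch your mass spec samples, looking for a 2 Da loss and no iodoacetamide adducts.

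4. Rank the variants by CD melts at 222 nm, using 0.2 mg/mL in phosphate, a 1 mm cell and 1 °C per minute. Check that the signal returns on cooling and that the winners still bind their target.

5. Get your number from triplicate guanidine titrations of the parent and best variant at 25 °C, about 24 points each. The midpoint shift times the average m-value (the slope of free energy against denaturant) gives ΔΔG. A gain of 1 to 2 kcal/mol would be a good result, and a reduced control shows the bond's own contribution. Report it as an apparent ΔΔG: CD sees every helix, so pinning one that frays on its own may shift the curve with little gain in the core. If the team needs a firm global value, have the slowest amides compared by NMR hydrogen exchange. Even a local gain may help shelf life.

6. Test shelf life beside the parent at 4, 25 and 40 °C in the intended formulation. Measure monomer content and binding at 0, 2, 4 and 12 weeks.

If no pair helps, try replacing helical glycines with alanine away from the binding face. If the damage is chemical, try formulating near pH 6 or replacing the vulnerable asparagines.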